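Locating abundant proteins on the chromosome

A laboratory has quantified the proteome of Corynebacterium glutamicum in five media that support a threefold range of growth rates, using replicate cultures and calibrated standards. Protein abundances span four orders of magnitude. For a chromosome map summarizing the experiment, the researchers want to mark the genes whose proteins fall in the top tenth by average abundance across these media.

Most people would average each protein's copy fraction and sort the list, and here that is correct. A single study becomes a poor guide when the quantity sought is each gene's slope against growth rate. Such changes are often small enough for errors and media choice to reverse them, which justifies combining slopes from many datasets. This map uses only averages, which need fewer conditions and differ across the proteome by far more than ordinary measurement error. Rank the means, mark the top tenth, and use the replicates to flag borderline genes.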